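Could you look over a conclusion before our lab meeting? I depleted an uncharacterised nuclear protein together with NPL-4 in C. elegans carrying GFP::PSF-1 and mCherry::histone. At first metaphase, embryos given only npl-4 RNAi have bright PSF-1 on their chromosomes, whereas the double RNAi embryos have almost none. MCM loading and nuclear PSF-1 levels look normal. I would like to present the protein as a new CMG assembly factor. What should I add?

Your images all come from metaphase, long after initiation. Failed helicase activation can also leave those chromosomes without CMG, so you have not yet shown an assembly defect.

Drop the npl-4 RNAi and film the female pronucleus from the end of meiosis II, alongside untreated embryos. DNA unwinding drives decondensation, so either defect keeps the chromosomes compact and makes bound protein visible. During that delay, compare the GINS subunit PSF-1 on chromosomes with the nucleoplasm. If it is absent from chromosomes, infer failed assembly. If it persists there, suspect failed activation and confirm that CDC-45 is present too.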